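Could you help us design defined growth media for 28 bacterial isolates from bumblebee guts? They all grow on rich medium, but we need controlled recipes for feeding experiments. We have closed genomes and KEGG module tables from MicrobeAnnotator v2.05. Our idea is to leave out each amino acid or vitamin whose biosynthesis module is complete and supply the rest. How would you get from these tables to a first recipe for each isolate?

Clean the KO lists before choosing ingredients, because one false call can close a pathway gap and persuade you to omit an essential nutrient. Your version of MicrobeAnnotator accepts all matches to KOfam profiles that have no bit score threshold, regardless of quality. I would proceed in this order, and the first step matters most.

1. Find every KO with no numeric threshold in your KOfam release's profile metadata. Take these out of each isolate's list, even where the stated source is KOfam.

2. Where a nutrient decision needs one of them, run the profile against the sequences it was made from. Use the lowest score as the minimum for reinstating your hits, or use anvi'o's stray-KO option. A small e-value alone may indicate only superfamily membership. If you cannot rescore, treat the module as unassessed.

3. Keep hits to all other profiles when they reach the listed threshold.

4. Recover divergent enzymes so that you do not supplement needlessly. Obtain unfiltered search output, searching again if necessary. For each protein without a KO, consider all hits with e-values of 1e-5 or less and bit scores of at least 50% of their thresholds. Annotate it only if they point to a single KO. In anvi'o, set that fraction to 0.5 yourself.

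5. Rebuild the module tables with one accepted hit per protein, choosing the lowest e-value. Note which nutrient decisions changed after removal and after recovery.

6. Inspect the hits behind unexpectedly widespread short modules. Wherever an omission hangs on one gene, check its alignment to references, its domains and the pathway genes nearby.

7. Supply nutrients whose modules are incomplete or unassessed, and treat the others as candidates for omission.

The recovery cutoffs have not been shown to be optimal, and a recovered protein may handle a related substrate. Confirm each omission by passaging the isolate with and without that nutrient.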